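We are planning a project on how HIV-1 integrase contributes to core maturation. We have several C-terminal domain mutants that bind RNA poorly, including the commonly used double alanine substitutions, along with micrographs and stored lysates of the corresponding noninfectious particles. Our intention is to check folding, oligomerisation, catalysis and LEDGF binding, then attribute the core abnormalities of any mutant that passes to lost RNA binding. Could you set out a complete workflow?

Keep those checks, but above all test INI1/SMARCB1 binding alongside RNA binding. The Rpt1 domain of this host protein needs the same C-terminal residues as TAR RNA, and K264A/K266A and R269A/K273A each reduce both interactions similarly. Your controls cannot detect this. W235E, for example, still binds LEDGF while losing nearly all INI1 binding.

1. Make His-SUMO-tagged INI1 183–304. Avoid 183–265, which contains Rpt1 but binds poorly.

2. Set up parallel Alpha assays of GST-tagged C-terminal domain with this fragment and with biotinylated TAR. Pick subsaturating concentrations from wild-type titrations. Use about 100 mM NaCl, since 500 mM weakens only the RNA interaction.

3. Calculate the fraction retained for each partner as (mutant − background)/(wild type − background). Include W235F, which preserves both interactions, and W235E, which disrupts both.

4. With wild-type domain, compete each partner against the other and fit four-parameter dose-response curves. Expect similar IC50 values and little effect from an unrelated stem-loop. These values depend on the assay and are not affinities.

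5. Confirm by pull-down or co-immunoprecipitation of full-length integrase. INI1 loss has cellular support for R269A/K273A, but only isolated-domain support for K264A/K266A.

6. Immunoblot your lysates for INI1, loading equal particle amounts. Expect incorporation to be lost with W235E or R228A.

Describe a mutant as RNA-selective only when RNA binding falls and INI1 binding remains near wild type, judged against replicate variation and W235F. Expect both double mutants to fail. Their micrographs then show that the shared surface matters, without identifying the responsible partner.

Assigning the defect to RNA needs independent evidence or a separating mutant, which the substitutions characterised for both partners have not provided. Depleting INI1 will not decide it, because particle production also suffers. Other partners remain possible, as W235E weakens SAP18 binding too, and mutations elsewhere need their own tests.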